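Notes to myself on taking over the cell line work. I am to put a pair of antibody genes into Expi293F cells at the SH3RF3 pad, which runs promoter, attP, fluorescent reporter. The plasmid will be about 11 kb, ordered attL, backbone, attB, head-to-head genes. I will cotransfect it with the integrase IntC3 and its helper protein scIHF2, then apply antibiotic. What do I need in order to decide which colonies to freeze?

My reflex is to amplify the junction made by attP and its natural partner attB, but that would overlook most of my targeted clones. In exactly this setup, they mainly take in the complete plasmid through attL.

So my working drawing is promoter–attP–backbone–attB–genes–attL–reporter. I will sketch attB entry beside it, with and without backbone.

I need two reactions on the selected pool, sharing a pad promoter primer. One reverse primer goes in the backbone to report attL entry, and the other at the start of the genes to report attB entry. Parental DNA is my negative, and an attB-only integrant is my attB positive. I will size and sequence the bands, since the second reaction could span backbone. If both routes show up, every clone gets both reactions.

An attL band alone leaves room for an inserted backbone-only circle. Also, roughly two thirds of resistant colonies with the right fluorescence will be untargeted. I will pick generously and freeze those that pass sequencing of both junctions, PCR for internal order and a Southern blot for copy number.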